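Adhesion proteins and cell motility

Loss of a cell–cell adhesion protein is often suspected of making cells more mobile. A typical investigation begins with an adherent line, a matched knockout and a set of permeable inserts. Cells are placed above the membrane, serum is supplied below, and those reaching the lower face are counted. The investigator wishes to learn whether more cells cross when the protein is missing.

Seed the cells densely and starve them on the insert before applying the gradient. The customary sequence of starving, trypsinising and immediately assaying leaves controls without junctions. They may then cross as readily as knockouts, hiding a real effect. Sparse cells have the same problem because they lack neighbours to bind.

For a 6.5 mm insert with 8 µm pores, begin with 40,000 washed cells in 100–200 µL, over 600 µL. Use medium free of serum, insulin and IGF1 throughout a 12-hour incubation. Next, carry the insert, undisturbed, to a well containing 10% serum. Allow about 6 hours for fast lines or 10–24 hours for slow ones, then fix, count and express the knockout relative to its matched control.

A ratio near one is informative only if the controls had junctions at transfer, so stain a spare insert for α-catenin or the appropriate cadherin. This check is especially important in a new cell type, since the approach rests on one protein in melanoma and starvation may not induce junctions elsewhere.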